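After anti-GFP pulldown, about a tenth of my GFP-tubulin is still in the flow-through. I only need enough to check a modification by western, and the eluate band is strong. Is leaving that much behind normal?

Yes, that's normal. Capturing about 90% is a good pulldown, and with a strong eluate band you have what you need, so go ahead with the modification blot.

Some protein nearly always stays behind because binding doesn't go to completion, the beads may be near capacity, and a little of the GFP may be misfolded or inaccessible. More beads or a longer incubation might recover some of it, but you would gain about 11% more signal at most, which you'd barely see on a western. The remainder is also unlikely to bias your result, since you are capturing through the tag rather than the modified site.

For the blot itself, a few things are worth doing:

- Read the modification at the size of the fusion, about 77 kDa. Endogenous tubulin can come down with it and runs at about 50 to 55 kDa, as does antibody heavy chain if you used a conventional IgG.
- Probe for GFP as well, ideally in a second fluorescent channel, and express the modification relative to that. As your band is strong, load two dilutions to check that it isn't saturated.
- Run a pulldown from untransfected or GFP-only cells alongside, so you can recognize background bands from the modification antibody.
- Make sure the lysis buffer protects the modification, for example with trichostatin A and nicotinamide for acetylation, phosphatase inhibitors for phosphorylation, or N-ethylmaleimide for ubiquitination.

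If you are looking at detyrosination or another change at the very end of the tail, check that the GFP is on the N-terminus, because a C-terminal tag blocks that processing.

Should the modification signal be faint despite plenty of GFP, load more eluate and include a positive control, such as cells treated with trichostatin A for acetylation. Modified tubulin is often enriched in stable microtubules, so also check the pellet from your lysate clearing spin before concluding that the modification is absent.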